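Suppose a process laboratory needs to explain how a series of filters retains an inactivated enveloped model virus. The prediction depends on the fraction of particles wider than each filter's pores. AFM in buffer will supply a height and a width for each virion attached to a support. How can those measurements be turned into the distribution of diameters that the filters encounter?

An attached virion is flattened, so approximate it as a spheroid with height H and equatorial diameter D, the tip-corrected width at half height. Its volume is πD²H/6. Equating this to a sphere's volume, πd³/6, gives d = (D²H)^(1/3).

Using d as the suspended diameter requires that attachment preserve volume and that attached particles represent the stock. If both held on every support, all supports would give the same distribution of d.

They do not. Some exosomes give a d about half as large on EDC/NHS-activated carboxyl/methyl gold as on poly-L-lysine/glutaraldehyde mica, with the mica nearer their electron microscopy size. Some enveloped viruses likewise measure shorter on that gold, and fewer attach. The formula compensates only for a change of shape, so the support must be chosen before it is applied. Underestimating d would make retention by size look like retention by some other mechanism.

Therefore treat cleaved mica with 0.01% poly-L-lysine, 0.2% glutaraldehyde and 50–100 µL of sample in sequence, giving each 30 minutes and a PBS wash. Scan in PBS, check d against electron microscopy for this virus, and calculate the fraction exceeding each pore size from the mica data.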